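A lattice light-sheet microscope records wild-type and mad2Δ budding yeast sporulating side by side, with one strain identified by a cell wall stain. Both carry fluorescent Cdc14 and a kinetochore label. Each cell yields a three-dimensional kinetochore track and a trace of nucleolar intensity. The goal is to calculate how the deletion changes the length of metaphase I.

Cdc14 release often precedes kinetochore splitting in mad2Δ meiosis. Let reclustering occur at P, splitting at S, anaphase at A and release at C. Metaphase lasts A − S, but scoring release gives C − S = (A − S) − (A − C). Early release thus subtracts directly from the estimate, even making it negative.

Bulk Rec8 loss still tracks A, so image Rec8-tagged strains and take A from its abrupt, sustained fall.

Finally, A − P = (S − P) + (A − S). Deleting MAD2 increases the first term and decreases the second, so report each separately.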